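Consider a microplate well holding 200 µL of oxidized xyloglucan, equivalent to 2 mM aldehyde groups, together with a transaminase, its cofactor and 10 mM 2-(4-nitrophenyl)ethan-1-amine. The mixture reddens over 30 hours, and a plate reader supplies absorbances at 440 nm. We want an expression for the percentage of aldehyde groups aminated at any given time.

Each amination yields one deaminated donor molecule, which reacts with remaining donor to give a red solid. The amount of solid therefore tracks cV, where c is product concentration and V is volume.

Absorbance is proportional to amount in a transparent sample. An opaque suspension also scatters light, so resuspending the solid cannot secure that proportionality. Instead, seal with clear adhesive PCR film and shake the plate inverted, with liquid against the adhesive. The solid forms a transparent layer over area S, giving

A = kcV/S + b,

where A is blank-corrected absorbance, k is a constant and b is the intercept.

This requires the layer to hold everything deposited since time zero. Hence, turn the plate upright, read through the original film, and invert again each time. A new seal would lose the earlier deposit.

Identically treated 0.1–1.0 mM pyruvate standards, reacted to completion, supply b and the slope m = kV/S. Then c = (A − b)/m, and conversion of oxidized residues is 100c/(2 mM), valid here up to 50%.

Strictly, this measures donor consumption. Independent support on polymers is thin, so confirm important yields by direct product analysis.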